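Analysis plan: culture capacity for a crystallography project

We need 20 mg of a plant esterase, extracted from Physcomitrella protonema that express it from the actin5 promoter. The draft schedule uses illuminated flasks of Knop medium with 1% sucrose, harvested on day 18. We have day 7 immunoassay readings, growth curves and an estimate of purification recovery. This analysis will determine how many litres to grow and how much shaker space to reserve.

The usual calculation multiplies early product per gram by final biomass, which assumes that the tissue keeps its product content. With 1% sucrose, content can look normal after a week and be almost gone by day 18, leaving the project far short. Glucose at 1% can also remove most of the product without adding useful growth.

Capacity will therefore be calculated from sugar-free cultures.

1. We will inoculate about 100 mg dry weight per litre into Knop medium with microelements and 1 g/L MES, pH 5.5, under light.
2. Three flasks will remain untreated, and three will receive 10 µM 1-naphthaleneacetic acid. This auxin induces caulonema as sugar does, but can raise product severalfold.
3. We will follow biomass, nitrate and tissue esterase through day 18, selecting the condition and day with the highest product per gram multiplied by fresh weight per litre.
4. The required volume will be 20 mg divided by (yield in mg/L × fractional recovery).

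Evidence against sugar covers only one line and protein. Three additional sucrose flasks, followed equally long, will check whether it holds for ours.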